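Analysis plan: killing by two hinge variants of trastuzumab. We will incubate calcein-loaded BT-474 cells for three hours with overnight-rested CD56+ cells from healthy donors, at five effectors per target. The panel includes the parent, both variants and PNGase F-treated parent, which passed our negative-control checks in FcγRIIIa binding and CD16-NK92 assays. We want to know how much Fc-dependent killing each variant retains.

The baseline will be each donor's effectors plus targets without antibody. We will analyse the deglycosylated preparation as a weakened antibody, because primary cells are far more sensitive than NK92 cells. Its curve may lie roughly 200-fold to the right of the parent's and reach about 40% of parental lysis by 1 µg/ml. Subtracting it could therefore erase real Fc-dependent killing.

1. Titrate all four antibodies within each donor, in tenfold steps from 0.0001 to 1,000 ng/ml.
2. Calculate specific lysis as 100 × (sample − spontaneous release)/(maximum − spontaneous release), then subtract the no-antibody lysis.
3. Confirm that the parent shows both plateaus and that the deglycosylated curve returns to baseline at low doses.
4. Fit four-parameter logistic curves, and compare log EC50 differences and maximum lysis ratios within donors. For curves without a plateau, report top-dose lysis and the concentration shift at equal lysis.

We will call the control silent only at doses where it matches baseline. Residual activity has no proven cause, so it will prompt CD16 blockade and a check for glycosylated contaminant.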